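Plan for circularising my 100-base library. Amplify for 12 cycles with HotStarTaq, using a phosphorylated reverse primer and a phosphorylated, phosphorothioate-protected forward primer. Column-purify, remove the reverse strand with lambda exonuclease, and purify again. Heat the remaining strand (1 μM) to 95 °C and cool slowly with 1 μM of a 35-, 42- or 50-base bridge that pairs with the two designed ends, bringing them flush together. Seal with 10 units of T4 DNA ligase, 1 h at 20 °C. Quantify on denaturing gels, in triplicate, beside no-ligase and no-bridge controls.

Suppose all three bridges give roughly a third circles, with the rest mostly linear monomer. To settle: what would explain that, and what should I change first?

The likeliest cause is an untemplated 3′ A added by HotStarTaq. First change to a proofreading polymerase that leaves blunt ends, or blunt the product with T4 DNA polymerase and dNTPs before lambda digestion.

Taq adds this A to a large share of its products, and it remains on the retained strand through purification and digestion. The bridges leave no room for it, so it forms a one-base flap at the nick, which T4 ligase seals poorly. The circles would then come mainly from the untailed minority.

All three bridges create the same junction, which explains their shared ceiling. Even the shortest has roughly 17 bases per arm, ample at 20 °C, so weak annealing is unlikely. Joining between strands would give multimers, whereas the remainder here is monomer. More ligase or longer bridges should help little.

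Run blunt and original preparations side by side with one bridge. A clear rise in circles would confirm the explanation. If there is none, check 5′ phosphorylation next.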